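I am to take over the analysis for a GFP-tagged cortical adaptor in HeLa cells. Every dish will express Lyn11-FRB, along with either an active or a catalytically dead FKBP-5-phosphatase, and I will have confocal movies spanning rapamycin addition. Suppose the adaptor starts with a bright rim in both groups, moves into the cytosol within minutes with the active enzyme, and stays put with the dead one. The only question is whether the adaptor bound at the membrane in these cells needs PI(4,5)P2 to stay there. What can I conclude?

Movies like these arise because rapamycin joins FKBP to FRB, bringing the enzyme to the plasma membrane. Both groups get the drug, the anchor and a recruited protein, but only the active group loses PI(4,5)P2.

I know of one way this design can mislead. Lyn11-FRB itself lowers the membrane localization of at least one oligomerizing, lipid-binding protein in COS-7 cells. The dead-enzyme control shares the anchor, and normalization resets every baseline to 100%, so neither reveals the loss. If my adaptor barely responded, I would need to compare its unnormalized localization with and without the anchor before interpreting that.

Here, though, the adaptor clearly leaves, and only with the active enzyme. An anchor present in both groups cannot by itself explain a difference between them. Even if it had lowered the starting level, my question concerns the pool that is still bound. The ordinary analysis will do.

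1. I will select cells by expression and health before rapamycin, using the same criteria in both groups.
2. For each frame, I will subtract background and measure mean membrane intensity, M, and mean cytosolic intensity, C.
3. I will calculate localization as L = 100 × M/(M + C).
4. I will express each cell's L as a percentage of its own pre-rapamycin value. Full release won't reach zero, because even a cytosolic protein contributes signal at the cell edge.
5. I will plot both time courses and compare the fall between active and dead enzyme across independent transfections.

The result won't distinguish direct lipid binding from attachment through a lipid-dependent partner, but I wasn't asked to settle that. I will go ahead with the two planned groups and, given this pattern, report that the bound adaptor needs PI(4,5)P2 to remain at the membrane.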